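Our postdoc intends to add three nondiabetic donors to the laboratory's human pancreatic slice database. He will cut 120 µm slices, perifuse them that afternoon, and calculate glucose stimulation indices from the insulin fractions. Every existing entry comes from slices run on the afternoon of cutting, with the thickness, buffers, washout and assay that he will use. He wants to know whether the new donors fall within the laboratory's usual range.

Perifusion on cutting day deserves a second look when it supplies the baseline for cultured slices. Human slices have a lower index at that point than after 24 hours of rest, so later cultures appear better preserved than they would against a rested reference.

Here, the reference entries were all collected on cutting day with the same handling, and nothing is being compared with cultured tissue. The new slices and the old ones are measured in the same state. Resting only the new slices would shift their indices upward and could make ordinary donors look unusually responsive.

He should keep to the established interval between cutting and perifusion, use replicate chambers, and enter absolute basal and stimulated insulin along with each index. Labeling the results as same-day measurements will make clear what the range describes. The plan is sound as written, and he should run all three donors on the afternoon of cutting and compare them directly with the database.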